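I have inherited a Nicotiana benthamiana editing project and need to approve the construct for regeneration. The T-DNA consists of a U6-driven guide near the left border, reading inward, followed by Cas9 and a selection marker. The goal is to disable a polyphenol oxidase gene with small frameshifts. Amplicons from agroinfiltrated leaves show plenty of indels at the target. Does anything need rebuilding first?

A promoter on a repair donor can help from one end and do nothing from the other. If I were making a large knock-in, I would test U6 at both donor ends before judging it.

But these frameshifts come from end joining, and there is no donor. My U6 only makes the guide, and the indels show that it works. I have no reason to move it. I will transform with the existing construct, sequence the target in regenerated plants, keep those with frameshifts, and confirm inheritance in their progeny.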